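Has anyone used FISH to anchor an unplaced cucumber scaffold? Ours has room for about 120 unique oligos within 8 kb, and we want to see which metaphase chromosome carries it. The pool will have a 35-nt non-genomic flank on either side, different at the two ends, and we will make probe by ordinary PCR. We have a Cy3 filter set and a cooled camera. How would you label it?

Best answer: With so few probe molecules bound, each must carry plenty of dye, so count the places where dye can attach after amplification. Making DNA double-stranded gives every added sequence a complementary counterpart. These are easily overlooked because they never appear on the order form.

Both strands of your product will bind the scaffold, exposing two flanks apiece. Ordering just two fluorescent secondary oligos would leave half of these idle, and a faint spot could leave the scaffold unplaced.

Use four secondaries. Remove from each flank the 2 nt nearest the genomic segment, then order those two 33-mers and their reverse complements with Cy3 at both ends. Amplify with Cy3-labelled 20-nt primers and column-purify, giving a ceiling of five dyes per strand once the flanks are filled. Although the secondaries can pair off in solution, the full set is brighter than two, and exonuclease treatment buys no evident extra signal.

Put 1 µL of probe and 1 µL of a 10 µM secondary premix into formamide, SSC and dextran sulfate, totalling 18–20 µL. Denature it all together, apply it to the denatured slide, and leave overnight at 37°C.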